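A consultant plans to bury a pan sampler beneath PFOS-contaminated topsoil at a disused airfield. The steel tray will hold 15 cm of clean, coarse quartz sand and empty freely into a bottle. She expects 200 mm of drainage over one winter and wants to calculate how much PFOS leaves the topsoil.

**1. Why might concentration times collected volume give the wrong answer?**

It misses PFOS stored in the tray. In steadily irrigated lysimeters, thick drained sand retains PFOS, and the main breakthrough takes months to begin. The delay in a shallower, rain-fed tray is uncertain, but she should assume that her bottles could seriously understate release.

**2. What should she do?**

Before installation, she should drip one PFOS solution, at leachate strength, through two small outlets, with and without the sand, at the field's unsaturated flow per unit area. She should express the extra lag in millimetres of drainage. If it is a sizeable share of 200 mm, she should first try less sand, or none, on a small scale with her soil. Any sand she keeps needs extracting afterwards.

**3. Is that sure to work?**

Reducing the sand is only worth a try, since it could admit PFOS-bearing fines or change soil wetness. Extraction accounts for stored PFOS whatever holds it there. She should therefore report release as PFOS in the bottles plus PFOS in the sand.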